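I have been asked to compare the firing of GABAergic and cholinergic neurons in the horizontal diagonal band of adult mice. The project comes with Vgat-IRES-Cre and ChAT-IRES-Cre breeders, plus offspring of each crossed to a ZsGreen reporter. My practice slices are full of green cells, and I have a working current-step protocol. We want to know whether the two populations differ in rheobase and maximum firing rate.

The detail that matters is the pairing of Vgat-IRES-Cre with an inherited reporter. Any cell that ever made Cre stays green, and here that can include more than half, or nearly all, of the cholinergic neurons. If I simply patched green cells, my GABAergic group could contain the very cells I am comparing it with.

Adult virus reports only Cre activity after injection and should catch just a few percent of cholinergic neurons. I will give reporter-free, eight-week-old Vgat mice about 30 nl of AAV10-hSyn-DIO-mCherry and record four weeks later, away from the track. I will check identity by Vgat in situ hybridization and make sure injected Cre-negative littermates stay essentially dark.

The ChAT cross can probably stay, since it is usually about as specific as virus, with nearly all labeled cells being cholinergic. That may not hold in every lab or mouse, so whichever I use, I will stain for ChAT and divide double-labeled cells by all fluorescent cells in the diagonal band. I want at least 95%, and I will drop animals with obvious stray labeling.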